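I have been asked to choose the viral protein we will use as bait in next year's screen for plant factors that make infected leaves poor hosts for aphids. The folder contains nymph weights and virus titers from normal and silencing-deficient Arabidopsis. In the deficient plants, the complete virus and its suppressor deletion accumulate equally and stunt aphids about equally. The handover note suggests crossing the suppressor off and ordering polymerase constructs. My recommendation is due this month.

A low weight gain looks the same whether an aphid ate too little or ate something harmful. The host mutation could switch between those causes, so these matching weights cannot yet eliminate a bait.

I need mock, complete and deletion treatments in both genotypes, with titers checked. For each, I will measure phloem ingestion in about 15 adults by 12-hour electrical penetration graphs, examining both halves too. I will also move at least 24 nymphs to healthy wild-type plants after five days, calculating ln(final weight/initial weight)/days for each interval. Transferred mocks from the same genotype set the standard for recovery.

Reduced feeding followed by recovery points to deterrence, while sustained feeding without recovery points to toxicity. Anything else stays unresolved.

The bait must explain what the complete virus does in normal plants. If the deletion reproduces that mechanism at restored titer, I should seek the trigger among the other proteins. A suppressor activity seen only in mutants would misdirect our screen. Before ordering, I will recommend testing plants expressing candidates singly and in pairs, since one protein can cancel another's effect.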